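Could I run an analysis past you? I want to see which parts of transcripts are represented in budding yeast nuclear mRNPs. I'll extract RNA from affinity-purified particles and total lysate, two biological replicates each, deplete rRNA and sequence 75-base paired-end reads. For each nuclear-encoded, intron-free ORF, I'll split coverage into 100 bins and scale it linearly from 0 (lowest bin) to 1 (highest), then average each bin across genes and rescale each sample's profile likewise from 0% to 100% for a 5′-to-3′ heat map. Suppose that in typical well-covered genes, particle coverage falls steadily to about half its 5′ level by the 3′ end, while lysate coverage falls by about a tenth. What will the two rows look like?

It helps to put a typical gene through your arithmetic. In the particles, coverage runs from 100 to 50, so you subtract 50 and divide by 50, giving a ramp from 1 to 0. In the lysate, it runs from 100 to 90, so you subtract 90 and divide by 10, again giving a ramp from 1 to 0. The fivefold difference in the size of the decline disappears at the first scaling.

Might noise preserve some of that difference? At a rough depth of 100 reads per bin, counting noise is about 10%, comparable to the whole lysate decline but well below the particle decline. Noise will therefore set much of each lysate gene's range, and its averaged profile will be shallower, perhaps 0.6 to 0.4. However, averaging thousands of genes suppresses random variation by a factor of several tens, leaving a clean trend that your second rescaling stretches back to 100% and 0%. Shared library effects, such as dips near transcript ends, could also be magnified in the lysate, but that would alter the shape of its row without restoring the magnitude.

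The two rows will look much alike, each running from about 100% near the 5′ end to about 0% near the 3′ end, with the lysate perhaps a little more ragged. The map will hide the real particle-specific bias and could suggest that both samples lose their 3′ ends entirely.

Instead, divide each well-covered gene's bins by its mean coverage, average across genes, and plot both samples on one shared scale without further stretching. Particles should then run from about 1.33 to 0.67 and lysate from about 1.05 to 0.95. A per-bin log ratio of particle to lysate would show the difference directly.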